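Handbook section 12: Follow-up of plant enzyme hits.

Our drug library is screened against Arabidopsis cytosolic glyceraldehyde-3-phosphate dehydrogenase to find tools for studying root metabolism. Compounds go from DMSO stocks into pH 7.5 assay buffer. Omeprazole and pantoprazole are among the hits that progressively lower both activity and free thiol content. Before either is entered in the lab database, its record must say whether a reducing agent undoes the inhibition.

1. Record any acid exposure. Acid-activated drug gives reducible disulfides, but copying that mechanism into the record is unsafe here. At neutral pH, unactivated drug can form adducts that DTT cannot remove, probably thioethers at benzimidazole C2.

2. Add 5 mM DTT to separate samples at about three quarters, half and one fifth of starting activity, keeping one reaction without it. The early addition helps separate stable modification from gradual damage.

3. Score reversal only when activity increases from its value at addition. DTT also quenches free drug, which flattens the curve without repairing anything.

4. Count thiols before and after 15 minutes of reduction. Spin, desalt and remeasure protein, because precipitation and residual DTT distort the count. With Ellman's reagent in SDS and a 1 cm path, thiols per subunit equal ΔA412/(13,600 × molar subunit concentration).

5. Enter "likely disulfide" if both measures recover, "possible structural damage" if only thiols do, and "suspected reduction-resistant adduct" if neither does.

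6. Repeat resistant cases with denaturant present during reduction to expose buried disulfides. The thioether assignment rests on limited, indirect evidence, so test each compound and protein separately.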